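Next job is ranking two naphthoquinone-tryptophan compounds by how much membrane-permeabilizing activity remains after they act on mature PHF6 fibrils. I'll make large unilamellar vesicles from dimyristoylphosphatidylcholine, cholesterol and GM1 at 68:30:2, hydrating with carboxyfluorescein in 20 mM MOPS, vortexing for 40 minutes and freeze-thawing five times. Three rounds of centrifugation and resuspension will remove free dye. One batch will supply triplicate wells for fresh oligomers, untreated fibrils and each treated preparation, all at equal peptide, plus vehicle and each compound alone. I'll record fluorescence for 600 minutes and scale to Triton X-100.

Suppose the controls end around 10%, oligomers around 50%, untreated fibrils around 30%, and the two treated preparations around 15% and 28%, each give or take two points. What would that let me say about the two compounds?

Let's start with what the vesicles do unaided. Could freeze-thawing, pelleting or ten hours in a plate make them leaky enough to blur the comparison? DMPC alone leaks near its transition at about 24 °C, but 30% cholesterol largely suppresses that transition, and washing removes dye that escaped earlier. More directly, our controls end at 10%, leaving plenty of range. To explain the 13-point gap, background leakage would have to differ between treatments by more than its whole measured size, in wells filled from one batch. That is implausible.

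We might also wonder whether these coloured compounds dim carboxyfluorescein or disturb the membrane themselves. Scaling each well to its own Triton reading cancels proportional dimming, and both compound-only controls match vehicle, so neither effect is a likely explanation.

Now we subtract background. Oligomers give about 40 points, untreated fibrils 20, and the treated preparations 5 and 18. With roughly two points of uncertainty on each reading, the treatments are clearly separated, while 28% and 30% are not.

So we can rank them. The compound giving 15% leaves much less membrane-permeabilizing activity, roughly a quarter of the dye release caused by untreated fibrils. The one giving 28% leaves roughly 90%, with no convincing reduction. Neither produces a net rise towards oligomer-like leakage. That ranking applies at this dose and in this model membrane, and it leaves open whether the better compound dissolves the fibrils or makes them less damaging.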